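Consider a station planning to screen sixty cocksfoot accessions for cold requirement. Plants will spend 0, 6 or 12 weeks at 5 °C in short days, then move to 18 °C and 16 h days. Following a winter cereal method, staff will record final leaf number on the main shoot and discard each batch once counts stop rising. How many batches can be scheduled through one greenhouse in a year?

The timetable rests on an endpoint that substitutes for flowering and was proved in different plants. If such an endpoint can be reached without the event it is meant to signal, experiments finish punctually with the wrong answer, and the material that could correct it is thrown away.

In cereals, the last leaf precedes the ear. In timothy, another forage grass, shoots can have few leaves without ever flowering, possibly because they stall or growth passes to side tillers. Its counts often stay flat despite a large effect of cold on heading. Whether cocksfoot behaves likewise needs testing. If it does, the station would understate cold requirements throughout the collection.

The first booking should therefore be a validation run with a few contrasting accessions. Alongside leaf counts, staff should record heading dates, non-heading plants, and vegetative, elongating and generative tillers for about 100 days. Photoperiod must be fixed and reported, since northern timothy can require cold at 16 h but not at 20 h, and cocksfoot's own limits may differ. Counts are usable only if they fall wherever chilling improves heading. Until that is shown, the station should classify by heading and tiller type, and budget for three batches a year at most, chilling each while the previous one occupies the greenhouse.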